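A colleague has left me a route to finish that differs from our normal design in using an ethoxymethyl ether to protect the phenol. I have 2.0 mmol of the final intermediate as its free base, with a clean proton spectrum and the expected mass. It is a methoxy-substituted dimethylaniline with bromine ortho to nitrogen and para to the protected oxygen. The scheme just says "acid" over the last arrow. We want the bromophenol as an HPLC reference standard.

Ordinarily I would cleave this acetal with HCl in methanol, but on this ring that could replace some bromine with hydrogen and some with chlorine. The chloro compound might follow my standard right through purification. The likely explanation is that the donors ortho and para to bromine let its carbon take up a proton, after which halide carries the bromine off. Chloride turns that into a chlorinating mixture. Bromide gives only Br₂, which can return the ring to its original state. Rather than trying to outrun the problem with a shorter or colder HCl reaction, I will match the acid to the ring halogen.

The little evidence behind this concerns MOM removal, so my ethoxymethyl ether needs a trial on 0.20 mmol.

1. I will exclude chloride sources, along with scavengers such as dimethoxybenzene that could take up the bromine for good.
2. I will dissolve the portion in 2.0 mL of dry methanol and chill it to −60 °C.
3. Working in the hood, I will add 60 µL of acetyl bromide, about 4 equivalents, slowly enough to control the exothermic formation of HBr.
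4. I will allow 30 minutes in the bath and around 12 hours at ambient temperature, then verify that cleavage is complete.
5. I will skip the aqueous workup and evaporate under vacuum, leaving the hydrobromide.
6. I will inspect the crude by LC-MS. Counting down from the ⁷⁹Br product ion, the debrominated compound falls 78 units lower and lacks a halogen pattern. The chloride falls 44 lower, with a 3:1 isotope ratio replacing 1:1. Aromatic splitting in the NMR would not distinguish that chloride from my product.
7. If the trial is clean, I will process the rest and request elemental analysis. Even an aniline can form a salt, and an assumed formula weight could bias every calibration solution.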